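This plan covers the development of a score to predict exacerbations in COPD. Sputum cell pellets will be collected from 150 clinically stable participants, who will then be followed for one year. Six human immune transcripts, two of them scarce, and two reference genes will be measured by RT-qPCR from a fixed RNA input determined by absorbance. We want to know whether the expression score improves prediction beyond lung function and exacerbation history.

The score depends on detecting scarce transcripts equally well in everyone, so extraction will be settled before modelling. Routine homogenisation can leave substantial bacterial DNA in sputum RNA despite a gDNA eliminator, probably because bacteria withstand the lysis buffer. This DNA counts towards absorbance, so heavily colonised participants could receive less RNA per reaction and have more undetected targets. Reference genes cannot recover those values, and the missingness could be related to exacerbation risk. Repeated DNase treatment would add degradation.

**Extraction.** Aliquots of about one million cells will receive 350–600 µL of Buffer RLT Plus, with allowance for bead retention. Each will be vortexed for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads and centrifuged at 12,000 × g for 1 minute. The supernatant will pass through the RNeasy Plus Mini gDNA eliminator, and RNA will be purified from the flow-through without DNase. Other kits will not be substituted, since beads alone do not ensure clearance.

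**Verification.** Evidence for this procedure is sparse, and heavily infected sputum needs separate validation. We will first process split specimens with and without beads. After checking the polymerase in no-template reactions, we will run universal bacterial PCR on RNA that has not been reverse transcribed. Cohort extraction will begin once bead-treated aliquots show no band.

**Integrity.** Remaining bacterial RNA makes integrity numbers unsuitable for exclusions. We will amplify approximately 75 and 400 bp of one human housekeeping transcript at comparable efficiencies and record ΔCt = Ct(long) − Ct(short), with higher values indicating more degradation.

**Prediction.** Target Ct values will be normalised to the mean reference Ct and entered into a penalised logistic model for any exacerbation within the year. Cross-validated discrimination and calibration will be compared with those of the clinical model. We will report undetected targets by outcome and repeat the analysis without the most degraded samples.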